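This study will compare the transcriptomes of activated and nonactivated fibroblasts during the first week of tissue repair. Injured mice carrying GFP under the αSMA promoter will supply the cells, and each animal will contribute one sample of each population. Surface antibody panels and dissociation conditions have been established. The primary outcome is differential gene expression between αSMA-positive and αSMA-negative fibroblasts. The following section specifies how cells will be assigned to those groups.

GFP will define the groups only after validation at the harvest time. Early in activation, a reporter can label mostly genuine cells while missing most protein-positive cells, which then contaminate the comparator. Support for this comes from limited work in infarcted hearts, so agreement will be measured locally.

Pilot samples will be co-stained for GFP and intracellular αSMA, with immune, endothelial and mural cells excluded. Thresholds will come from identically processed fluorescence-minus-one, injured nontransgenic and uninjured controls.

We will report sensitivity (s, double-positive cells divided by αSMA-positive cells), purity (v, double-positive cells divided by GFP-positive cells) and the αSMA-positive share of fibroblasts (p). Comparator contamination will be calculated as c = p(1 − s)/(1 − ps/v).

Live GFP sorting will proceed if s and v exceed 90% and c is below 10%, which are working targets. Otherwise, because early timing is essential, fixed cells will be sorted on αSMA staining with RNase inhibitors present, and GFP-positive cells will be excluded from the negative group. That route will require an RNA quality pilot and fixation-compatible extraction and libraries. Both fractions will be assayed for αSMA protein and Acta2 RNA before sequencing.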